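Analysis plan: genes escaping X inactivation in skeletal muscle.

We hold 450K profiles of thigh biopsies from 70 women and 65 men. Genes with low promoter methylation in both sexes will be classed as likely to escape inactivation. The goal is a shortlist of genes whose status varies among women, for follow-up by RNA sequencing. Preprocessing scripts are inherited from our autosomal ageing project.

Each beta value comes from a probe binding DNA and extending by one base, so a variant near its tip can mimic variable escape. Lists of such probes cover X unevenly: Chen's 2013 polymorphic list omits both sex chromosomes, unlike its cross-reactive counterpart. Overall exclusion rates therefore cannot predict X losses.

Before classifying genes, we will map every inherited list to the manifest and count entries per chromosome. We will filter X using a recent annotation with verified coverage, anticipating about 150–180 removals for allele frequencies above 1%. A zero will halt classification until explained.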